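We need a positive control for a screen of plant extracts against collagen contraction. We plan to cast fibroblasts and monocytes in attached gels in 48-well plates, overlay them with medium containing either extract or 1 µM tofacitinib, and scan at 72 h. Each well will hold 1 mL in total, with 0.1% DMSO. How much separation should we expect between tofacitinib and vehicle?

Your control goes in about two days before these gels begin to contract. When a response takes that long to develop, different signals may matter at different stages, and an inhibitor supplied at the outset can fail even though its target is needed later.

Here the target is JAK, and you should expect little or no separation. You might then discard a sound assay because its positive control appears dead.

In this co-culture, 1 µM tofacitinib given only at 0 h leaves contraction intact, whereas the same dose at 24 h largely prevents it. Nobody knows why. The TGF-β receptor inhibitor SB-505124 behaves the other way round, working at 0 h but not at 24 h.

Use 5 µM SB-505124 as your day 0 control. Keep the tofacitinib wells drug-free for a day, then add 10 µL of 100 µM drug to their existing medium, with matched vehicle in the others. That timing rests on limited evidence, so pilot it with your cells. Since you cannot know which schedule an extract will need, test each one in separate wells at both times.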